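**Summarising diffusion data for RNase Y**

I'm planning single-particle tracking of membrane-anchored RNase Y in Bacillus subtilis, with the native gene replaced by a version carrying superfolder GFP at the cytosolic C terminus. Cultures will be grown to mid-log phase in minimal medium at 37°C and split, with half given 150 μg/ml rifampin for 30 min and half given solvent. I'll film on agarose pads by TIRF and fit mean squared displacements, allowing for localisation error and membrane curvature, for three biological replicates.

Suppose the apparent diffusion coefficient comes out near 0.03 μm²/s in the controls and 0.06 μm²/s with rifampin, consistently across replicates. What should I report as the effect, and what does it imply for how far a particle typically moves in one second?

I'm treating this as two-dimensional diffusion in the membrane, so the mean squared displacement is 4Dt. Over one second, that gives 0.12 μm² in the controls and 0.24 μm² with rifampin. Taking square roots gives about 0.35 and 0.49 μm, so doubling the coefficient increases the typical distance by a factor of about 1.4.

I wonder first whether the tag leaves a defective enzyme, since this is the cell's only copy. But serious loss of RNase Y function causes slow growth and abnormal cell shape, which would be evident beside the parent strain. The cytosolic C terminus is also well away from the N-terminal membrane anchor. A subtle defect might shift the absolute values, but both halves of the culture carry the same fusion, and it would have to alter the response to rifampin substantially to undermine the comparison. With normal growth and morphology, I consider that unlikely.

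I also ask whether the faster movement must mean release from RNA. Thirty minutes of rifampin depletes most mRNA, but it also curtails translation and changes the nucleoid and membrane environment. Those changes could contribute appreciably, so they limit the mechanistic claim, although the measured increase in mobility still stands.

I'd report that rifampin doubled the apparent diffusion coefficient, from about 0.03 to 0.06 μm²/s, with the uncertainty taken from the three paired ratios. Assuming approximately free diffusion over that interval, the root-mean-square displacement along the membrane in one second rises from about 0.35 to 0.49 μm, or roughly 40% farther. I'd describe that as consistent with RNA engagement slowing RNase Y, without claiming that it proves the mechanism.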